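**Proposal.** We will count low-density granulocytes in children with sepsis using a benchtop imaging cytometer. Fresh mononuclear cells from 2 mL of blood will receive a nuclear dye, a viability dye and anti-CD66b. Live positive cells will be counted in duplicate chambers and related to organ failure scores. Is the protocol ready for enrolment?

**Review.** The count equates one stain with one lineage in diseased material. Other cells can share a supposedly exclusive marker there, swelling the tally. In RB1-deficient retinal organoids, for example, cone precursors take up the antibodies used to count ganglion neurons. Here, monocytic cells could inflate your count and lend granulocytes their association with organ failure.

In sepsis, CD66b beads can capture CD66b-low CD14⁺CD15⁻ monocytic cells as well as CD66b-high granulocytic cells, and both stain positive. We don't know whether your imager will register them in children. Before enrolment, add CD14 and fluorescence-minus-one controls. Inspect double-positive images to exclude attached cell pairs, and report CD66b-high CD14⁻ and CD66b-low CD14⁺ counts separately.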